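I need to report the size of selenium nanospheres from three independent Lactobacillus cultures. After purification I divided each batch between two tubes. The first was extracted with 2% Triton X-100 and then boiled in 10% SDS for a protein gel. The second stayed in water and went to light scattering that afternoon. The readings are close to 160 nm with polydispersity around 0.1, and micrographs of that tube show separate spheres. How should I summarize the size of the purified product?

The usual approach is to average the light-scattering diameters, which can misrepresent the original product if the measured particles have been through detergent. Triton can aggregate them more than boiling SDS despite taking away less of their lipid-rich cap. SDS itself gives anything from no significant change to growth with cap loss, even for a single strain, for reasons unknown. Experience differs between labs, so anyone using treated particles should check composition and aggregation separately.

Your sizing tubes stayed in water, however. The detergents touched only the gel samples, so ordinary averaging is right.

1. Take three readings per batch, if you have not already, and confirm that they agree.
2. Average the readings within each batch.
3. Report the mean and standard deviation of the three batch averages, with n = 3.
4. Call the value a hydrodynamic diameter, and state the medium, temperature and polydispersity.
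5. Include representative micrographs from several fields.

Your narrow distribution and separate spheres support this reading, and you need no additional detergent controls.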